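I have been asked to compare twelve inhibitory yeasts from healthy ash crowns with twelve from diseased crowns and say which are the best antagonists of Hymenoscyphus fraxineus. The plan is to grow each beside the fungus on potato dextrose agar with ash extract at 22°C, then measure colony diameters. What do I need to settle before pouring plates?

Diameters won't suffice, since moderate inhibition doesn't predict whether this fungus grows again. Do some yeasts merely stall it while others lyse mycelium already formed? My best guess is yes.

I'll move equal plugs from every colony onto fresh agar and score two-week regrowth as a percentage of the untreated control. Hitchhiking yeast could fake a kill, so zeros get repeated with washed, yeast-free mycelium. Loss of regrowth can be strain-specific, and even inactive neighbors reduce growth. I'll pour enough for two pathogen strains, a non-antagonistic control and both readouts.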